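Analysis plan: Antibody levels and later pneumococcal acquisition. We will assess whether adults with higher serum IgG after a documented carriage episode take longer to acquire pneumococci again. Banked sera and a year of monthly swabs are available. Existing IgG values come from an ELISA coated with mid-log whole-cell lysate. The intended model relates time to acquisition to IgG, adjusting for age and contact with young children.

Carriage-induced antibodies tend to bind biofilm-grown pneumococci more strongly than broth-grown cells, reflecting how the bacteria live in the nose. Our existing values could therefore understate responses and obscure an association. Before modeling, we will confirm strong biofilm formation by crystal violet staining, then retest all sera on identically prepared lysates of 24-hour biofilms and mid-log cells, each coated at 2 µg/mL. We will fit and report the model for each readout, accepting a null result only if both support it. Because human evidence is sparse, we will assume no correction factor.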